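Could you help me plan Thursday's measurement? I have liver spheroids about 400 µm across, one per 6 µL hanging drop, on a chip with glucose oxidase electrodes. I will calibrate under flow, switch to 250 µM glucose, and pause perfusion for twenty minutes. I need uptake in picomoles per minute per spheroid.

Your sensors actually report hydrogen peroxide, which may accumulate during the pause and conceal uptake. Start with an enzyme-free electrode in every drop, plus drops without spheroids. If peroxide is minor and those blanks read correctly after evaporation correction, use your calibration.

Otherwise, extend the pause to hours. Multiply background-subtracted current by the remaining volume fraction and fit a·exp(−kP·t) + c·exp(−kt), measuring kP separately with unperfused peroxide. Subtract the enzyme's consumption constant from k, then multiply by the picomoles of glucose remaining. Verify this lightly tested estimate with a glucose assay.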